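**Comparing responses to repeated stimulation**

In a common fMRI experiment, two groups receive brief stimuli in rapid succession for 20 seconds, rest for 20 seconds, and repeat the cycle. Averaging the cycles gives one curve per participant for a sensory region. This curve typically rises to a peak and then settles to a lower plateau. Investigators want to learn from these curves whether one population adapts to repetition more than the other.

Peak-to-plateau decline cannot settle this question. Undershoots from successive stimuli accumulate, lowering the plateau while barely touching the peak. Equally adapting groups can thus have different plateaus.

Measure three windows against the pre-block baseline: the peak at 4–6 seconds after onset, the plateau at 12–20, and the post-block offset at 26–30. Then compare plateaus between subgroups with matching offsets. Altered adaptation gains credibility if the difference persists and confidence intervals show comparable peaks and offsets.

Evidence for this approach is limited, so simulate your stimulus train without adaptation, varying only undershoot depth, to see whether the gap appears.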